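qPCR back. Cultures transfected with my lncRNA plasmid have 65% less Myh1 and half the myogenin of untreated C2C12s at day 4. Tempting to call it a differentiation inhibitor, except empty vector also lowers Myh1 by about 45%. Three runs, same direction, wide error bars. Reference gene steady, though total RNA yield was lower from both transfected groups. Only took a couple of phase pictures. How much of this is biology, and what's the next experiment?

Most of it is probably transfection stress, with cell loss leaving cultures too sparse to differentiate well. Against empty vector, your proper comparator, Myh1 is down about 35%, which could be noise.

1. Compare lncRNA with empty vector using ΔCt values paired by run, for myogenin too.
2. Repeat with half the DNA and reagent, endotoxin-free preps, and a reagent-only control to separate reagent from DNA effects. Start differentiation at matched confluence. If you transfect in suspension, that can itself impair differentiation, at least with GenJet. Try attached myoblasts at about 95% confluence, differentiating about 3.5 hours later.
3. Confirm lncRNA expression, measure myogenin on days 1 and 2, and stain myosin heavy chain and nuclei on day 4.

A smaller fraction of nuclei in myosin-positive cells at equal density would support inhibition, worth following with knockdown. If empty vector still suppresses differentiation, switch to a stable inducible pool.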